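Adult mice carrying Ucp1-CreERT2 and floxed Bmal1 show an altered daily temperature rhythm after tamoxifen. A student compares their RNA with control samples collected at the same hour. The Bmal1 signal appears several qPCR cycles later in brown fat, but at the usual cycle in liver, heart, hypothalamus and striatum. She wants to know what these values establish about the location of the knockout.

Homogenization pools transcripts. Deleting the gene in cells supplying fraction f leaves 1 − f, and each cycle doubles the product, so ΔCt = −log2(1 − f). For f = 0.02, that is an undetectable 0.03 cycles. Uncollected structures contribute nothing, however long the panel.

Finding rare sites therefore requires imaging. Survey an identically induced Rosa26-tdTomato cross, including the brain ventricles, then test labeled sites for Bmal1 excision in the knockouts. Limited reporter evidence indicates that this driver recombines in a few choroid plexus cells despite normal hypothalamic and striatal mRNA. Until you check, report the tissues tested and name the plexus as a described site left unexamined.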